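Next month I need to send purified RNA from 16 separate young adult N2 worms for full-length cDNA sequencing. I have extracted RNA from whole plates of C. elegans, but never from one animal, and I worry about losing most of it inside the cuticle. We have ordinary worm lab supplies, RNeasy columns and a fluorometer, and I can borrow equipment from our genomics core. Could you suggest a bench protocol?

Broken RNA gives much the same concentration reading as intact RNA, so a good yield cannot tell you that an extraction worked. This matters because the familiar warm incubation in detergent and proteinase K can cost about half of the ten-point RNA Quality Number (RQN) scale with no loss of material. Nucleases probably act during the slow lysis, although the cause is not settled. Milling or shredding afterward does not rescue it.

Leave that incubation out completely and borrow a TissueLyser. Bead milling undigested worms releases about as much RNA and keeps it essentially whole.

1. Before picking, set out one mill-compatible tube per animal, holding a 5 mm RNase-free steel bead and 350 µL of RLT with 1% beta-mercaptoethanol. This inactivates nucleases as they are released.
2. Transfer one washed worm with as little liquid as possible, and check that it went in.
3. Mill straight away at room temperature for 2 minutes at 20–30 Hz. Turn the rack around and give it another 2 minutes.
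4. Spin at top speed for 3 minutes and take the supernatant.
5. Either freeze it at −80°C or add an equal volume of 70% ethanol and continue with RNeasy, using the smallest allowed elution.

The buffer, bead and timing come from general practice, so rehearse on three pools of roughly 30 worms. Use your fluorometer for yield and the core's capillary electrophoresis for integrity. You want crisp ribosomal peaks and an RQN of at least 8. If you see carcasses or recover little, mill longer or use smaller beads. If the RNA is degraded, work faster and limit warming.

Tell the facility that single worms contain too little RNA for dependable routine checks. Near-perfect scores have been shown only for pools, and your libraries may fall slightly below bulk quality. Extract a control pool beside your 16 animals, then inspect each one's cDNA sizes and gene-body coverage for shortening or 3′ bias.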